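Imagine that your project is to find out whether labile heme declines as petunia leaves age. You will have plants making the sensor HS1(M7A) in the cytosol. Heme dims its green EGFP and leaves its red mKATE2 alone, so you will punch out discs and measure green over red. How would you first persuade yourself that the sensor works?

Most of you would add hemin. But soak Nicotiana benthamiana discs in 0.5 mM hemin without surfactant, and this sensor shows no detectable change, although it is perfectly functional. Perhaps little gets in, or perhaps it enters and goes unseen. Those are untested ideas.

So let the leaf do the work. A day in darkness with 1 mM 5-aminolevulinic acid, or ALA, in 20 mM Tris at pH 7.4 feeds heme synthesis, and green over red goes down. A day with 250 micromolar gabaculine in PBS starves the pathway, and it goes up. Both work in benthamiana, measured against buffer.

For petunia, you have to find out, particularly as hemin doesn't behave alike in every lab. Take discs of equal age and give them 0.5 mM hemin, 1 mM ALA or each vehicle for 24 hours in the dark. Dip a few briefly in hemin too, because a coating absorbs light. Rinse, and look away from the cut edge. If neither compound works, fix your assay. If hemin repeatedly reads below vehicle and dip, keep it. If only ALA delivers, choose ALA and gabaculine.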